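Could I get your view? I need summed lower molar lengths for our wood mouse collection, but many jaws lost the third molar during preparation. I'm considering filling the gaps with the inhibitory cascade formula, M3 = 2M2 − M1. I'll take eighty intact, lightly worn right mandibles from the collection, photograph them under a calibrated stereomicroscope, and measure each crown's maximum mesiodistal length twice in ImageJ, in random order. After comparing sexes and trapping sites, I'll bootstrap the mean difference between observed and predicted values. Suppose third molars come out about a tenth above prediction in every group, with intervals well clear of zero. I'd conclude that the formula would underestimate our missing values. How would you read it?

The inhibitory cascade is usually expressed in crown areas, and the elongated first molar of murines gives reason to doubt that it transfers to lengths. That would matter if the aim were to test the developmental model. Here, however, the question is whether this formula predicts lengths in this collection, and the comparison tests exactly that use.

Measurement error deserves a look because the prediction doubles any error in the second molar and adds error from the first. Random error would widen the interval without shifting the mean difference. A consistent bias from tilt or obscured contact points could shift it, and repeat measurements of one photograph would not reveal that. Yet the incomplete jaws would be measured the same way, so the formula would still fall short of the values that method would have given. Using only right mandibles avoids counting animals twice, light wear limits crown shortening, and agreement across sexes and sites makes a pooling artefact unlikely.

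The remaining way to be misled is for jaws that lost their third molars to differ from those that kept them, which no analysis of intact jaws can reveal. Teeth may fall out more readily from young animals or shallow sockets. However, these crowns do not grow after eruption, and loss probably depends mostly on roots and preparation. Smaller teeth overall would also lower the prediction. To erase the discrepancy, the lost molars would need to be roughly nine percent shorter for the same first and second molars, which is a large selection effect with nothing here to suggest it. Loss during preparation also distinguishes these teeth from ones that never formed.

Go ahead as planned. Given the supposed result, it is very likely that the formula would underestimate the missing third molars, and hence the summed lengths by a smaller proportion, roughly two percent.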